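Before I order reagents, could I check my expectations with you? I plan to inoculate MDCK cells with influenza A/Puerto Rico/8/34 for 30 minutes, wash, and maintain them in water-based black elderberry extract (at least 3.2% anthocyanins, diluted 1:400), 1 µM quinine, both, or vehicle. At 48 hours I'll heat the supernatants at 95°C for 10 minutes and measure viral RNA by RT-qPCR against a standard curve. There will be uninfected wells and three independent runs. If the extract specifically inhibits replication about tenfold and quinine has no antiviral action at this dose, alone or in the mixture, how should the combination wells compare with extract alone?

Let's write the two conditions side by side. Both get the same inoculum, wash, extract and heating, so the only difference is 1 µM quinine.

Could we be losing host cells and reading that as antiviral activity? We have assumed that the extract acts specifically, so quinine would have to add substantial damage. At 1 µM it is well below the tens to hundreds of micromolar at which toxicity usually appears, making that unlikely. A viability reading on the uninfected treated wells would confirm this.

Next we follow the supernatant into the PCR. Heating does not remove elderberry polyphenols, which can inhibit the enzymes, so copy numbers read against clean standards could be too low. But both conditions carry the same extract, and that error should cancel in their ratio. Could quinine break the cancellation by binding polyphenols? Taking the stock as roughly 32 g/L anthocyanins, we have about 80 mg/L after dilution, or roughly 180 µM. One micromolar quinine could tie up very little of that. Its own fluorescence needs ultraviolet excitation, so it should not disturb ordinary qPCR channels either. Inhibition could still exaggerate the extract's effect against vehicle, which we can check by spiking a known amount of RNA into each heated medium.

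So we expect the combination wells to match extract alone within assay scatter. Both should be about tenfold below vehicle, or roughly 3.3 cycles later if amplification is efficient, while quinine alone should match vehicle and uninfected wells should be negative.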